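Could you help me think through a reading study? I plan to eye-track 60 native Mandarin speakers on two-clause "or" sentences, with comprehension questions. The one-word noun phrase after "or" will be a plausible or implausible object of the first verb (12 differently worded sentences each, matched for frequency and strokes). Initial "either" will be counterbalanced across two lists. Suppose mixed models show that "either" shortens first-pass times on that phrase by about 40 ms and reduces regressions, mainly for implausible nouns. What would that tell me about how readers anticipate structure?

Let's sketch the two parses. After "or", the noun can be a second object of the first verb or the subject of a new clause. If we try the object reading first, an implausible noun causes immediate trouble, while a plausible one passes until the next verb arrives. An initial "either" could steer us towards a clause from the outset.

Now let's ask what else each ingredient does. The nouns differ between plausibility conditions, and longer phrases would read more slowly. But ours are all one word, matched for frequency and strokes, and each is compared with itself with and without "either". Any fixed length cost subtracts out.

The cue has side effects too. If we use huozhe for both "either" and "or", we prime the connective and shift the phrase along the line. That could save a little time on the noun, but it should help both noun types similarly. To explain our result, it would have to deliver most of 40 ms, plus fewer regressions, selectively to implausible nouns, which is unlikely.

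So, provided the cue-by-plausibility interaction itself is supported, we have good evidence that readers use "either" to anticipate a second clause. Without it, they tend to try the noun as another object and stumble when it fits badly. With it, that reading is avoided or weakened early enough to affect first-pass reading. We would also expect plausible nouns to show their benefit later, at the disambiguating verb.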